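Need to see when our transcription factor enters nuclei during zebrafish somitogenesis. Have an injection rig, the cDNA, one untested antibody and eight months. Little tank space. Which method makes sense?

I'd inject mRNA encoding a fluorescent fusion and image it live, which takes weeks and needs no new lines. Clone N- and C-terminal mNeonGreen or EGFP fusions into pCS2+, make capped SP6 mRNA, and try 25, 50 and 100 pg at the one-cell stage, with about 50 pg of H2B-mCherry mRNA. Use the lowest visible dose that leaves somites normal, since excess protein can swamp regulated import.

Mount dechorionated embryos in low-melting agarose, leaving the tail free, and take confocal stacks every two to three minutes from about 10 hours post-fertilisation. Plot the nuclear to cytoplasmic ratio against somite formation, which takes roughly 30 minutes per pair at 28.5°C.

Injected mRNA is expressed everywhere, so this shows when the protein can enter nuclei. Test the antibody in the first month on fixed embryos, using injected ones as positives and F0 CRISPR knockouts as negatives. If it is specific, a staged series will confirm endogenous timing. Otherwise, use in situ hybridisation to establish which cells normally express the gene.

If the fusion fades too early, inject a Tol2 construct with a tissue-specific or heat-shock promoter and image mosaic F0 embryos. A knock-in would be more faithful, but is a poor bet with your time and tank space.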